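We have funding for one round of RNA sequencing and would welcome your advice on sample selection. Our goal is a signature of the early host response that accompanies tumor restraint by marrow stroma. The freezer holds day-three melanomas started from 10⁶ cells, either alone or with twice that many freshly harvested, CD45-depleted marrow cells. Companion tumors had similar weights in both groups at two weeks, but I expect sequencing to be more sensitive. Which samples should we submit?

Hold the submission until you have tried much less stroma. Your frozen samples come from a condition with no detectable restraint, so their expression differences could be unrelated to it. Twice as many stromal cells as tumor cells can leave growth untouched, and parity may barely help, even when one for every ten suppresses well.

Using the same 10⁶ melanoma cells, make 10⁵ stromal cells your lead condition. Run it beside tumor alone and the 10⁶ and 2 × 10⁶ doses, allowing roughly twelve animals per arm for two-week weights. Reports on stromal suppression conflict, and support for this dose pattern is limited to one model, so see it in your own mice before spending the budget.

Next, repeat the best dose independently, with extra animals for day-three collection and a matched number of CD45-positive cells as a control. Sequence the stromal, control-cell, and tumor-only samples once the companion weights confirm suppression. Freshly collected high-dose tumors would make a useful fourth set, showing which changes occur without reduced growth.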